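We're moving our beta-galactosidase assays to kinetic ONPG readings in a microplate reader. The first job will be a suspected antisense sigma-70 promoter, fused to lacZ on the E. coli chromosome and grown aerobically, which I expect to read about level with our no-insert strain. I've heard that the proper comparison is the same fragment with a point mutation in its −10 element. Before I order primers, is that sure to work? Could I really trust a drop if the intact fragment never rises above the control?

Yes, a reproducible drop shows promoter activity, even then. The mutation tests what that promoter contributes within its own fragment. The no-insert strain cannot do so, since it can make about twice as much beta-galactosidase as a fusion whose promoter is disabled. Reading the enzyme in a plate leaves that difference between strains in place.

Order primers that turn the −11 adenine into thymine and change nothing else, including the junctions. If other candidate −10 elements face lacZ, mutate them individually and in one combined construct. Put the intact fusion, the mutants and the no-insert strain on the same plate, using one host and at least three independent cultures of each. Repeat wells from one culture count only once.

Normalise the slopes for cell density and volume, then take the intact mean minus the fully inactivated mean. Combine their standard errors as the root of the summed squares.

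Should the rate stay unchanged, report no activity detected from those elements and move on to start-site mapping or derepressed conditions. Should it fall consistently, report the antisense promoter as active.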